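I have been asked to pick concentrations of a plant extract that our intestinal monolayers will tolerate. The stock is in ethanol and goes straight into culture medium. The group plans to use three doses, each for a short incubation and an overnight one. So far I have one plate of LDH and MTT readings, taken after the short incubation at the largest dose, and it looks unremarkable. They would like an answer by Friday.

I should measure leakage at all three working doses, inside one twofold series reaching about eightfold below the smallest. The existing plate cannot vouch for them. An extract like this can seem benign where it precipitates yet damage membranes at a quarter or an eighth of that dose.

I will dilute in ethanol, add equal volumes to medium, and include vehicle and fully lysed wells. Both incubation times need testing, since overnight exposure may push the damage threshold severalfold lower.

For each time I will plot 100 × (treated − vehicle) / (lysis − vehicle), work upward, and keep only doses below the first that exceeds 10%. If the bottom dose fails, I go lower. Good MTT readings will not rescue a leaking culture, because metabolism may decline later.

I also need cell-free absorbance before and after a gentle spin, to see whether the removable fraction grows with dose, and extract added to lysate, to detect LDH suppression. The evidence for this reversal is narrow, so our curve may simply rise. Either way, I will recheck LDH in the final experiment.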